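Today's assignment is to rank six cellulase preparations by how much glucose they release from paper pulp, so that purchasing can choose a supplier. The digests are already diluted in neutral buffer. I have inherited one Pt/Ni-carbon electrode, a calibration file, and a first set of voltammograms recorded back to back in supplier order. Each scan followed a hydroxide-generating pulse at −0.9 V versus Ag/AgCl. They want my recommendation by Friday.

I can't rank these yet, because the last suppliers may look weak simply from being measured last. The −0.9 V pulse doesn't preserve sensitivity, and the likely culprit is gluconate stuck on the nickel that oxidizes glucose. I'll rerun standards and digests, adding a minute at −0.2 V after each scan, before changing the liquid. Going positive, as for fouled platinum, is tempting, but even 0 to +0.2 V aggravates the loss. Since my setting is provisional, I'll require stable raw currents from a repeated high standard before recommending anyone.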